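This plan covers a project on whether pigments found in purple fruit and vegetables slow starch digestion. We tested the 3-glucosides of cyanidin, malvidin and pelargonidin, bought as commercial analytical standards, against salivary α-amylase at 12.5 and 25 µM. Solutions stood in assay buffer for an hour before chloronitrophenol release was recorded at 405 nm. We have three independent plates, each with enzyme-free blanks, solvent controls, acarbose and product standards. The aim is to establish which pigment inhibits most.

The ranking will come directly from blank-corrected absorbance rates.

That approach can fail with black carrot extracts and their HPLC isolates, which can inflate apparent chloronitrophenol release and conceal inhibition despite blank subtraction. The suspected, unproven cause is material carried through purification, and null results from such preparations need a non-optical check. Our compounds are commercial monoglucosides at low concentrations, for which absorbance and calorimetry give similar rankings. Both doses also lie below about 50 µM, beyond which pigment color overwhelms the signal. Calorimetry is therefore unnecessary.

The analysis will proceed as follows:

1. Inspect the traces and select an early linear interval shared by all wells, with readings inside the instrument's linear range.
2. Fit absorbance against time for each well. Subtract the slope of the enzyme-free blank containing the same pigment at the same dose.
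3. Divide each corrected slope by the slope of that plate's product standard curve to obtain a rate in concentration per minute.
4. Calculate percent inhibition as 100 × (1 − v/v0), where v is the rate with pigment and v0 is the solvent control rate on the same plate.
5. Confirm that acarbose inhibited on every plate, and repeat any plate where it did not.
6. Average replicate wells within plates, then report the mean and confidence interval across the three plates.
7. Rank the pigments separately at each dose, leaving the order unresolved wherever a difference is smaller than its uncertainty.

Modest effects are expected, roughly 10–25% for a cyanidin glycoside at 25 µM, so close neighbors may be inseparable. Because laboratories report mixed results with anthocyanins, we will check that our order holds across plates and that inhibition rises with dose. Conclusions will cover relative potency under these conditions, with no claim about mechanism.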